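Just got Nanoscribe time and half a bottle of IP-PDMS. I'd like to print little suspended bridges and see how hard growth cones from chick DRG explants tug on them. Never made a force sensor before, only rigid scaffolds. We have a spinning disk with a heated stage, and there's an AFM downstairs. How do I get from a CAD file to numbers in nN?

Force is stiffness times deflection, so calibrate with the AFM and track movement on the spinning disk. The catch is that growth cones pull only tens of pN to a few nN, so aim for about 1 nN/µm or softer.

For a bridge pulled sideways at midspan, k = 16Etw³/L³, with thickness t, width w and span L. Taking E as roughly 15 MPa, a 2 × 2 × 100 µm bridge gives 4 nN/µm. Use this only for design, since slender bridges can be several times stiffer even when wet, possibly from shrinkage tension. I'd print spans of 100 to 200 µm alongside 50 µm cantilevers of the same section, which give about 0.5 nN/µm. If both collapse, try posts 2 µm across and 30 µm tall, at about 1.3 nN/µm.

Slice your STL in DeScribe using the 25x IP-PDMS recipe and run a dose test on silanised ITO coverslips. Include an explant platform level with the beams, fixed reference marks and a few calibration beams at the coverslip edge. Develop in isopropanol, then exchange through 70% ethanol into sterile PBS and soak for a couple of days. Never let them dry, because surface tension sticks soft beams down.

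Calibrate in liquid, ideally at 37 °C, because slender IP-PDMS bridges can be about six times stiffer in air, which would inflate your forces just as much. Use a thermally calibrated tipless probe, within threefold of the beam's stiffness if possible, subtracting the probe's own bending. Mount the coverslip at 90° so the AFM pushes the way the growth cones pull, since converting vertical stiffness by (w/t)² fails under tension. If you can only push vertically, square sections help because the two stay similar even under tension.

Coat with poly-D-lysine at 0.1 mg/mL and laminin at 10 to 20 µg/mL, then grow E8 to E10 explants overnight in 25 to 50 ng/mL NGF. Image every 5 to 10 seconds, track with subpixel fitting and subtract reference drift. Use the stiffness at the contact point, and favour beams touched only by a growth cone, since axons pull too.

Finish with trypsin to get the unloaded position. Cell-free beams give your noise floor: 30 nm of jitter at 0.5 nN/µm is 15 pN.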